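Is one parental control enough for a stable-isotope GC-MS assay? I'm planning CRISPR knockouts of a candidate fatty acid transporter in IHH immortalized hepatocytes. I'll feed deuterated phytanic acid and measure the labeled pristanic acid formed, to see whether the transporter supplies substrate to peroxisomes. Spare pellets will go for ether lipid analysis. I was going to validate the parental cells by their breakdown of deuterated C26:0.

Your parental cells need another check before you edit them. Converting phytanic to pristanic acid requires phytanoyl-CoA hydroxylase, which enters peroxisomes through the PTS2 receptor PEX7. IHH cells can lack that receptor and still oxidize C26:0 normally and show punctate catalase. Parent and knockout would then both make little product, hiding any role for your transporter. It isn't clear how common this is, because it has been identified in only one IHH-A5 stock.

Stain your cells and HepG2 for catalase and peroxisomal thiolase, which also depends on PEX7. If both form puncta, your stock probably imports normally, and you can confirm that it converts the tracer. Diffuse thiolase with punctate catalase marks it as unsuitable.

The spare pellets need their own reference. Affected IHH cells are markedly short of plasmalogens, and HepG2 can have next to none, so measure either against control skin fibroblasts whatever the stain shows.

Edit IHH only if it passes. Otherwise, make the α-oxidation knockouts in HepG2 and take the ether lipid question to control fibroblasts.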